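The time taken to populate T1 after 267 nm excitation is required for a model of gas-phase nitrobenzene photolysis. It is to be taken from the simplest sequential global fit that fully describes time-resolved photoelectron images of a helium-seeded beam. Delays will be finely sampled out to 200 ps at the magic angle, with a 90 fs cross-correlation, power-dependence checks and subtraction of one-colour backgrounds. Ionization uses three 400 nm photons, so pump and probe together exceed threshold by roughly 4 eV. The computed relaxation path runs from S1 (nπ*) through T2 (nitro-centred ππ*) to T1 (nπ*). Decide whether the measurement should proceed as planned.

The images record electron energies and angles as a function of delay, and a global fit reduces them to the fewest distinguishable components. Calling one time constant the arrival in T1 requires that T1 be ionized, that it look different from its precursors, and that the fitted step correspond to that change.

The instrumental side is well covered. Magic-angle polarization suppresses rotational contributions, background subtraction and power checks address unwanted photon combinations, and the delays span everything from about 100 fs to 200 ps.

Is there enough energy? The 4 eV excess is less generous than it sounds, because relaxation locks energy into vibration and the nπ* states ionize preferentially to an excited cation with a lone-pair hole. T2 needs its own accounting, because its hole is in a nitro π orbital. Its electron energy would be roughly the probe's 9.3 eV minus the gap between T2 and the cation with that same hole. If the result is near zero or negative, molecules could wait in T2 almost unseen, and a minimal fit might assign departure from S1 to arrival in T1. Finer delays would not help.

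Neither that gap nor the T2 lifetime follows from the information given. As a matter of observation, though, this kind of probe can make a nitroaromatic's cascade look complete within a picosecond when other techniques show an additional, much slower step. An unreachable cation state may be responsible, but the support for that explanation is slight.

The plan should be held until the gap has been calculated at the T2 geometry, with an extreme-ultraviolet probe substituted unless the channel is comfortably open. Before any arrival time is accepted, transient absorption at 267 nm in an alkane should test for an intermediate lasting a few picoseconds. That would expose an omitted step, although the model's number must still come from the gas phase.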